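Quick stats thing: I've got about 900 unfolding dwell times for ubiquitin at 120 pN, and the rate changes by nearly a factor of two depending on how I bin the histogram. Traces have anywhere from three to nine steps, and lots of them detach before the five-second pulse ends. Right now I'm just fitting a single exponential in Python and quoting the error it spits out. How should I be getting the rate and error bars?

Use unbinned maximum likelihood, accounting for each trace's observation window, since missing late events inflates the rate.

- Measure each unfolding time t from the force jump. Let T be that trace's detachment time or five seconds, whichever comes first.
- With unknown domain numbers, each event contributes k*exp(-k*t)/(1-exp(-k*T)). Minimize the summed negative logs with scipy.optimize.minimize_scalar. If you know how many domains were stretched, use an ordinary exponential with survivors censored at T.
- Resample whole traces 2,000 times, refit, and quote the 2.5th and 97.5th percentiles, since events within a trace share errors.

Finally, compare observed and predicted cumulative distributions using the same windows. Ubiquitin often departs from a single exponential, so if they disagree, fit a Weibull or call k an effective rate.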